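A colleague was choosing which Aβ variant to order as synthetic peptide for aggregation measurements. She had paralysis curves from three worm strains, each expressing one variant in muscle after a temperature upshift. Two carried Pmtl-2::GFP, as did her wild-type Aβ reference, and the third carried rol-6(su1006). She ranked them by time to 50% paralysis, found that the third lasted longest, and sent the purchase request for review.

Hold the order, because the winner is also the only Roller. Although Rollers already move abnormally, they paralyze later than intestinal GFP strains carrying the same construct, so an ineffective variant could top this ranking. Rerun that strain beside a rol-6 strain expressing wild-type Aβ in the same smg-1 background. For each variant, take its time to 50% paralysis and subtract that of the reference sharing its marker in the same run. Choose the peptide using those differences, since the raw times mix the variant's effect with the marker's.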